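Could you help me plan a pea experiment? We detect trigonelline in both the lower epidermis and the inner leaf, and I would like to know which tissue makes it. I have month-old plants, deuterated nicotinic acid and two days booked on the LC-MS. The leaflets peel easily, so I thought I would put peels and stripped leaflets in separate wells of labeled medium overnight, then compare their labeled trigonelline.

Keep the leaves intact during feeding and peel at harvest. Lupin epidermis in medium can lose almost its entire alkaloid content within hours, despite being a major producer. Pea may differ, but distrust an empty peel until you have compared its unlabeled trigonelline before and after incubation.

1. Stand cut petioles in labeled nicotinic acid, using a pilot to find a tolerated concentration. Give controls the unlabeled compound.
2. Take at least three leaves each at 0, 6, 10, 18 and 24 hours. Peel them and immediately freeze peel and remainder separately.
3. Measure labeled precursor and both forms of trigonelline, normalized to tissue mass and an internal standard.
4. Plot labeled trigonelline and its percentage, 100 × labeled / (labeled + unlabeled). A source should tend to lead in both before transport blurs the difference, although pool size affects percentages.
5. Check whether the leading tissue simply received more precursor.

The remainder still contains upper epidermis, so do not call it mesophyll. Rapid import can also mimic synthesis, so confirm the location through biosynthetic gene expression in fresh tissues or early mass spectrometry imaging.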